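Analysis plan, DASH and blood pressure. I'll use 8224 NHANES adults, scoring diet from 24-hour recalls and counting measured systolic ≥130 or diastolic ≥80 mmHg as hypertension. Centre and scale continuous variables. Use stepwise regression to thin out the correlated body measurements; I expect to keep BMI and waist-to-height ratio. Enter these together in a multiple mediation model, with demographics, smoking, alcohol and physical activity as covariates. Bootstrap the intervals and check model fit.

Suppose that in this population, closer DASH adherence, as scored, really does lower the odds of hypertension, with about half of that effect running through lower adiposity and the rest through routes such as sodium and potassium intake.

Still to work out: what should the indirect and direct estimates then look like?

The obvious expectation is that both estimates will be protective. A higher DASH score should predict lower adiposity, and higher adiposity should predict more hypertension, so the product of those paths is negative. The direct coefficient should also be negative, because sodium, potassium and the other routes are not modelled as mediators. Each should carry about half the total on the log-odds scale. For illustration, a total odds ratio of 0.90 per standard deviation would split into roughly 0.95 and 0.95.

What could upset this is the overlap between BMI and waist-to-height ratio, which typically correlate at around 0.9. Entering both inflates the standard errors of their outcome coefficients a little over twofold. One may take most of the credit, and the other could sit near zero or even change sign. However, their errors are negatively correlated and largely cancel when the two indirect paths are summed. The direct estimate depends on how well the pair jointly captures adiposity, so it is barely affected by how they divide the credit. With 8224 adults, the overlap should not disturb the overall split.

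The expectation stands. I should see a protective combined indirect effect and a protective direct effect of similar size, meaning partial mediation of roughly 50%. I'll report the summed indirect effect as the main result, with bootstrap intervals, expecting the proportion mediated to be less precise than the total effect.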